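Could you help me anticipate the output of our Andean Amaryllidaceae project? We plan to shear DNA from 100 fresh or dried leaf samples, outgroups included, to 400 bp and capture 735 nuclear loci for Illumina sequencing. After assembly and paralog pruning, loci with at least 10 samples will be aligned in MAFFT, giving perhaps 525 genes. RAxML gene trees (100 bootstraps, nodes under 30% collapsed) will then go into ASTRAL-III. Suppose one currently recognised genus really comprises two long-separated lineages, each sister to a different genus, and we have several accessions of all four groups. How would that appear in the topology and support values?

Starting from the leaves, I expect dried samples to yield shorter DNA and divergent samples to capture less efficiently, so some loci will drop out. With a ten-sample threshold, could patchy genes misplace a lineage? ASTRAL uses only the quartets each gene actually contains, so sparse genes simply contribute little. Trouble would require very few genes to span the four groups, which is unlikely with about 525 loci and several accessions of each.

At assembly and pruning, I could also retain the wrong paralog. To reunite two long-separated lineages, though, that error would have to favour the same false grouping across many genes. Scattered mistakes mostly add discordance. Collapsing nodes below 30% then discards mainly noise, leaving well-supported splits intact.

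I therefore expect the genus to appear polyphyletic, with its accessions forming two separate clades, each sister to its respective other genus. ASTRAL will show this provided accessions are not mapped together by genus. Both clades and both sister relationships should have local posterior probabilities near 1, which are ASTRAL's default support values rather than bootstraps. Quartet support may be considerably lower, while still exceeding one third and both alternatives. A very brief shared ancestry could weaken one sister pairing without restoring the genus.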